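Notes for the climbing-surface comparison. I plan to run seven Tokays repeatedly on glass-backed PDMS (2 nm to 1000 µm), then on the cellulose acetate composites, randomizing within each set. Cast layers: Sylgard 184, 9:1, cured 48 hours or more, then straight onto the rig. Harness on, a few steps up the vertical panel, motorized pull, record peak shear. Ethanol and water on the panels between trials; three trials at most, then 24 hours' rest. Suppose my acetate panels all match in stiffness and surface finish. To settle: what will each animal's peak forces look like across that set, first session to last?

Let's ask what differs between the first acetate session and the last. The panels match, so we are left with the animal's history. Every gecko arrives from PDMS, and randomizing within sets cannot cancel anything carried between them.

The obvious candidate is silicone. Unextracted Sylgard holds a few percent of uncrosslinked material, some of which transfers on contact, and washing panels does nothing for toes. If that fouled the setae, we would see forces start low on acetate and recover with use or after a shed.

How much would it take? We would need enough oil to mat the setae or lubricate a good share of their tips. Here we have well-cured rubber with slightly more curing agent than usual, wiped between trials and touched for a few steps and a pull, at most three times a day. Most free chains stay in the bulk, so we would expect molecular traces on the toes. Setae already carry lipid, and their van der Waals attraction is fairly tolerant of surface chemistry. A loss large enough to stand out from the usual scatter in whole-animal pulls is possible, but unlikely.

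What about fatigue or wear? Brief trials with 24 hours' rest leave little room for accumulating fatigue, and setae tolerate many attachment cycles. The animals will also be used to the harness by then. An approaching shed can lower grip sharply, but that gives us a temporary dip in one animal, so we should log sheds and skip those days.

We should therefore expect each gecko's peak forces to be roughly level from first acetate session to last, scattering around its own mean with foot placement and effort. Animals with larger pads will tend to sit higher, but we expect no systematic decline or recovery. Pulls on clean glass before and after the PDMS block would cheaply check for carryover, and the planned order can stand.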